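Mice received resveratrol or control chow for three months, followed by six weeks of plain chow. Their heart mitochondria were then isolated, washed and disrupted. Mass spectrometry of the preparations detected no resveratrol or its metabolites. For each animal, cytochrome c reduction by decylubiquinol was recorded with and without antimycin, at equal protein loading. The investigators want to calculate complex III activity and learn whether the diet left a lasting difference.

The total rate is enzyme plus background, T = E + b. Antimycin leaves a background B, so T − B = E + (b − B), which equals E when the two backgrounds agree. A redox-active compound in the cuvette can push B above b by competing for substrates, creating apparent inhibition.

Here, feeding ended six weeks earlier and the preparations contain no detectable compound, so that cause is absent. Take b = B as usual, giving E = T − B. Calculate this per milligram of protein for each mouse, and report the difference between diets with its confidence interval.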